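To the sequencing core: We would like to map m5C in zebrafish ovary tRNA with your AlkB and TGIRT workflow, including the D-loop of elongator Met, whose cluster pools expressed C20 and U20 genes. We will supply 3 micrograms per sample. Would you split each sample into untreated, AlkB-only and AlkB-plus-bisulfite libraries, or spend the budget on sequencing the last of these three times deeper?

Your cluster reports two kinds of molecule under one name. If one kind is consistently misread as the thing being sought, extra reads repeat the error, and it takes a control to reveal it.

In your case, modified U20, probably acp3U, persists through AlkB and often reads as C after TGIRT. The deeper run could give you a convincing methylation site that does not exist.

Please order the split, because U20 transcripts can supply false retained C. We will identify members from differences outside position 20, then use the AlkB-only library to measure their shares and the U-to-C error rate. Multiplying the U20 share by that rate gives the retention expected without m5C. We will report methylation only if retention clearly exceeds this or persists in independently assigned C20 reads. Please don't divide the raw figure by the C20 share, as that magnifies the artefact.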